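A measurement that can't tell "in" from "next to" will report both as "in".

Consider bacteria growing in a flow chamber. The gentle current leaves loose cells lying on the glass, where they stain just like attached biofilm. A mutant that can hardly attach looks moderately competent until a faster flush clears them.

Or consider algae grown with selenite. Saline washes leave some clinging to the outside, and the extract reports it as internal. Adding phosphate to the washes lowers it, probably by competing for surface sites. Both totals are swollen by bystanders.

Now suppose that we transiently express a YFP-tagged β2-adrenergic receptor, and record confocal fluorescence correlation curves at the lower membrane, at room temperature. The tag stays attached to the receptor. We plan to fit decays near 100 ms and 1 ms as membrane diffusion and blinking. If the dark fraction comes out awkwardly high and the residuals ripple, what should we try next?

Ask what else is being sampled. When the detection region is larger than the structure, nearby material joins the total. Our focus is some two hundred times deeper than the membrane, and its bystanders, like the loose bacteria and the clinging selenite, carry the very signal we measure. They are intact receptors on intracellular membranes, whose diffusion gives a decay near 1 ms. Fitting it as blinking inflates both the dark fraction and the surface population.

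No rinse will remove this pool, so change the model. Add a fast 3D diffusion term to the slow 2D one, and multiply the sum by photophysics, initialized at 5–10 µs. Compare weighted residuals, since adjusted R² can favour the wrong model. Then record a few cells with the pinhole twice as wide. Diffusion should take longer, while true blinking should keep its time.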